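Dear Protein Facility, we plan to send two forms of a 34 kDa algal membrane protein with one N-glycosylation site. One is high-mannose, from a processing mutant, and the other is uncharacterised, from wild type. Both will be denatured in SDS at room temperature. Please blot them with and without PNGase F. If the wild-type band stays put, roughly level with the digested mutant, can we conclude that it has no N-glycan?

Dear colleague, aggregation on boiling is the usual hazard with membrane proteins, but your samples won't be heated.

Our concern is with claiming absence from an approximate match. How close counts as identical has to be measured, since a band's position reflects its shape, charge and detergent coating besides its mass. In your case, a lone GlcNAc would resist PNGase F and lie near the stripped protein, so an occupied site could be reported as empty.

We suggest adding an Endo H digest of the mutant, which leaves exactly that sugar. At about 34 kDa, this product can run discernibly above the PNGase F product, probably owing to more than the added 0.2 kDa, though the evidence covers only one protein. We would run both complete digests together, with wild type flanking the PNGase F lane, and balance the loading for thin bands. Your conclusion would be supported only if the digests separate on repeated runs and wild type matches the lower one.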